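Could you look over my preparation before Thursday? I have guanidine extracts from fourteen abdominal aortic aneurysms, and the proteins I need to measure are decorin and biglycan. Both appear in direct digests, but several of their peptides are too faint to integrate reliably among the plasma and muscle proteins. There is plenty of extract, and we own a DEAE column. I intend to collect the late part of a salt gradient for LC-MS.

Your plan suits these targets. The late peak disappoints when a peptide belongs to a fragment that has been cut away from its glycosaminoglycans, as happens to the G1 domains of versican and aggrecan in aneurysms. You are measuring decorin and biglycan, which have no G1 domain and whose chain-bearing cores favour the late peak even in this tissue. Expect a gain of severalfold.

1. Dialyse each extract into buffer with 150 mM NaCl at pH 7.5, because guanidine would interfere with binding. Save a little input.
2. Load the column and run the gradient, following absorbance at 280 nm and assaying glycosaminoglycans with dimethylmethylene blue.
3. Pool the late peak, at roughly 650–900 mM NaCl, using the same criteria for every patient.
4. Desalt, deglycosylate and digest with trypsin, treating all pools alike.
5. Inject equal peptide amounts, including input digests for the first few patients to see how far your faint peaks improve.

Many other proteins will remain in the pool, which is normal. Proceed with quantifying both targets there.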